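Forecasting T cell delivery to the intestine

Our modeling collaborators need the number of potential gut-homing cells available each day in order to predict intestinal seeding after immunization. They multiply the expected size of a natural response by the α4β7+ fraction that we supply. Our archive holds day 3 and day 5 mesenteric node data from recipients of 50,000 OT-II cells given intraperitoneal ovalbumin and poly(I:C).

1. Before exporting fractions, run matched 5,000- and 50,000-cell groups. Despite expectations from competition, the larger input boosts day 3 α4β7 frequency, which would overstate early seeding.
2. Calculate high-dose minus low-dose percentages on both days, with confidence intervals. The gap closes by day 5, so one correction cannot serve both.
3. Supply the low-dose day 3 fraction, because it better represents rare natural precursors.
4. Leave CXCR5 and relative egress terms unadjusted, since neither detectably depends on dose.
5. Repeat this check for other receptors or immunizations, because the evidence covers only this system.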